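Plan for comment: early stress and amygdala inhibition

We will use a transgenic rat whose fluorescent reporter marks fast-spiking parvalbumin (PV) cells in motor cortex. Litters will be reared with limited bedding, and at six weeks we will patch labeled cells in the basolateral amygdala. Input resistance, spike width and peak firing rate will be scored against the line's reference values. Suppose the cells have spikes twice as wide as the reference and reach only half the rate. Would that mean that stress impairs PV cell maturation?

That result would not establish a stress effect, because the comparison changes brain region along with rearing. A reporter can label cells with very different physiology outside the region where it was characterized. This is known in young G42 mice, whose labeled cells are fast-spiking in neocortex but have high resistance, broad spikes and strong adaptation in anterior piriform cortex and the endopiriform area. For your rats and the amygdala, it is a risk to check as follows.

1. Start with normally reared rats of the same age. Patch about five labeled amygdala cells and five labeled neocortical cells in the same slices, keeping solutions and temperature constant. This is the most important addition, since it shows whether the supposed impairment appears without stress.

2. Measure resistance from a small hyperpolarizing step, width at half spike height, and maximum rate from increasing depolarizing steps.

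3. If both groups match the reference, use it to plan your protocols. If both are off, look into technique, age or the line. If only the amygdala differs, plan from your own amygdala measurements.

4. In that last case, stain for PV. Stained reporter cells suggest a local variant of the class. Unstained reporter cells beside stained neighbors may be another type, immature, or too weakly stained to detect.

5. Even if the firing matches, compare reporter density and firing with PV-Cre-labeled cells in the rat amygdala before making claims about PV cells as a whole. A line can fire as advertised while marking an unrepresentative subset.

Then test the stress hypothesis by comparing stressed and normally reared animals, using the same label in the same nucleus. Please run the pilot first, and replace the motor cortex reference with that amygdala control group.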